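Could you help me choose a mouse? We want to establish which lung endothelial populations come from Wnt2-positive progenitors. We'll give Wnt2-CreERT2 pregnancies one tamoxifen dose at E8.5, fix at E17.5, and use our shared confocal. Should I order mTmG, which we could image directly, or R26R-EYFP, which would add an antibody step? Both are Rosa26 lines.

Your progenitors get just one short opportunity to be marked. Cells that miss such a window stay unaltered, as do their offspring, and results then understate the targeted population's role. Immunologists meet this with CD4-Cre: rare T cells escape gene deletion for life, and can replace dwindling mutants so that the loss is hidden.

Your escapees needn't outgrow anything. They would simply make unlabeled endothelium, which you might attribute to another source.

Use R26R-EYFP for the map. A common locus doesn't ensure equal recombination, and with your regimen this dimmer line typically labels more than tenfold as many cells. The mechanism is unknown, and the evidence covers only this driver. With mTmG, proximal vessels can shine while the real capillary contribution goes unnoticed.

Stain thick sections with anti-GFP, endomucin and VWF, and run controls without tamoxifen. Before arguing that any population is missing, compare both reporters in littermates from several pregnancies, and even then report it as undetected.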